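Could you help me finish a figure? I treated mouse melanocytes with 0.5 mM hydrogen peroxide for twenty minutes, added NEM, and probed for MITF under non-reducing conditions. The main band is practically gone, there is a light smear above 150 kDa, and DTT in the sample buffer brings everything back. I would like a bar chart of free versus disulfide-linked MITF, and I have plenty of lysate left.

A band's brightness reflects both how much protein is there and how well the antibody binds it. Peroxide can reversibly impair that binding, so most of your MITF may never have left monomer size. Reducing in the tube erases the distinction.

Run a diagonal gel instead. Resolve your lysate unreduced, slice out the lane, and give it 15 minutes in 500 mM DTT at 65 °C. Electrophorese it across a fresh gel and blot. At monomer height, the diagonal spot represents original monomer and the others represent complexes. Plot each pool's approximate share of their combined unsaturated signal.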